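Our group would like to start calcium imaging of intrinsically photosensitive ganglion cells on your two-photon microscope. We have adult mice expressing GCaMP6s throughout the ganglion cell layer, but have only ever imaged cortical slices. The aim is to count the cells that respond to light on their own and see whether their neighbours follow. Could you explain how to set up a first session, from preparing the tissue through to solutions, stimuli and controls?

Plan to image the same fields before and after synaptic block, then add a gap junction blocker to separate intrinsic responders from followers.

Dark-adapt overnight and dissect under infrared or dim red light in bicarbonate-buffered Ames bubbled with carbogen. Remove the vitreous, make four cuts and mount ganglion side up under a harp. Perfuse at 4 to 6 mL/min and 32 °C.

Image at 920 to 940 nm and 2 to 4 Hz, starting around 5 to 10 mW at the sample. Scanning itself stimulates the retina, so allow a minute to settle and include laser-only trials. Avoid epifluorescence.

Give 10-second, 470 nm steps at roughly 10¹² to 10¹⁵ photons/cm²/s, five minutes apart. Blue light can overload the detectors, so for a first session shutter them during the step and record for a minute afterwards. You'll miss brief responses, which need stimulation during line flyback with gated detectors.

Repeat after 20 minutes in 50 µM L-AP4, 40 µM DNQX, 50 µM D-AP5 and 1 µM ACET, then after 30 minutes with 100 µM meclofenamic acid added. Persistent responders are probably intrinsic. Those that drop out are candidate followers, provided similar cells keep responding in a time-matched vehicle control.

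ACET covers OFF pathway kainate receptors that DNQX can spare. Otherwise, a burst at light offset could pass for a melanopsin tail when the shutter opens. Not every preparation shows this, so compare one field before and after adding ACET.

Finish with 30 mM potassium to count viable cells, and fix the tissue for melanopsin and RBPMS staining, since about half this layer is amacrine cells.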